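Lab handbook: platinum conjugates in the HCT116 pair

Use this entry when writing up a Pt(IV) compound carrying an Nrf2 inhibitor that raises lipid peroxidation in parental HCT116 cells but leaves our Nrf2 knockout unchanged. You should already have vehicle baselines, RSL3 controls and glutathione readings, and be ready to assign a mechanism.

1. Withhold the assignment, even with high baselines and working RSL3 controls. Deleting Nrf2 may also hinder the reduction that activates Pt(IV).
2. Run dose-matched free cisplatin in both lines, because it needs no reduction.
3. Compare total platinum (uptake) and DNA-bound/total platinum (release) at several times. This decides it: matching values support target dependence, while reduced release alone indicates impaired activation.
4. Treat glutathione as background, because protein cysteines can drive release.
5. Recheck every new compound, because results differ among labs.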